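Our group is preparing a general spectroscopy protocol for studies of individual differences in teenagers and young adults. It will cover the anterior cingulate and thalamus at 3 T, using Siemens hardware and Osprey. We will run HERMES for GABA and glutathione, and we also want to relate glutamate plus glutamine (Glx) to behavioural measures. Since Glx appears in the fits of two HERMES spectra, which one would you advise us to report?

I would make neither your main result. In these ages and regions, on equipment like yours, both the sum and the GABA difference spectrum fail to rank people reliably as conventional short-echo-time PRESS does. Scaled to creatine, the sum reads lower and the difference higher, which makes this look like a matter of calibration. Yet removing the offset moves nobody up or down the order, and your behavioural correlations depend on who has more.

Build PRESS into the protocol at each HERMES location, with a 35 ms echo time, 64 averages and a 2-second repetition time. Budget about two minutes per voxel, plus setup and a water reference.

Results are mixed across labs, so check your own. For each region, take the participants with both scans and calculate the Spearman correlation of each HERMES estimate with PRESS, with confidence intervals. A convincingly strong correlation supports that estimate as a substitute for ranking, but not for absolute levels. Keep any HERMES-only Glx exploratory and unpooled, and report PRESS Glx as your primary outcome.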